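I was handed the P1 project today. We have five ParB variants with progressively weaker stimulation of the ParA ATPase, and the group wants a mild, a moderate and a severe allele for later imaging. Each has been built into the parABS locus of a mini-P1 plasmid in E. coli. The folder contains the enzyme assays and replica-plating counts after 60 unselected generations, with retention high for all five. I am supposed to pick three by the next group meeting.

First I need to move parAB off the plasmid whose loss I score. Genes expressed beside their centromere can hide large defects, so ranking these counts might mean ranking noise. In mini-F, separate supply can stretch severalfold effects into hundredsfold ones. The evidence comes from that system alone, so I must see whether P1 follows.

I'll build a parS test plasmid without partition genes or a killing system, and put each complete operon on a compatible low-copy vector. Using wild type and empty vector, I'll tune expression until wild type gives full stability, even if that takes more protein than normal.

Then I'll select only for the supply vector, sample early, and compute L = 1 − (Fₙ/F₀)^(1/n) from the plasmid-bearing fractions n generations apart. I'll choose alleles by their loss relative to wild type, with empty vector marking the ceiling. Protein levels, copy number, parS binding, ParA binding and self-association all need checking before I blame stimulation.

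The old counts stay in the report, because they show natural tolerance, which my sensitized ranking cannot.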